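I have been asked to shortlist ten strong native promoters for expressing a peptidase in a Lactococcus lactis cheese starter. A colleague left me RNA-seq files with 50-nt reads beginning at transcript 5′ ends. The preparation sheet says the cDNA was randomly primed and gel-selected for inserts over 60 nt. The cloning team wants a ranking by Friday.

My ranking will depend on which molecules get counted, and I cannot take that 60-nt boundary on trust. Short inserts get through gels, sometimes filling half a library. Mapping raw reads end-to-end would hide them, but lumping them in after recovery could promote a locus that seldom makes a complete message.

I'll first locate the primer-derived adapter in the reads, cut it off, log the remaining lengths and map everything with its first base intact. Whatever fails gets shortened from the 3′ end until it matches exactly, stopping near 15 nt, subject to a shuffled-read check.

Each promoter then needs three strand-specific counts: full-length reads, short inserts with visible adapter, and other prefix matches. I'll split ambiguous reads evenly, rank on the full-length column, and see whether unique reads alone give the same order.

Candidates dominated by tiny inserts get flagged. They might initiate abortively, though random priming or mistaken placement could look similar. A reporter assay would tell me whether they drive useful expression.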